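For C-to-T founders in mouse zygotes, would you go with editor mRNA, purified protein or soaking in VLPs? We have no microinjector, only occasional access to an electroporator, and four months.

I'd electroporate editor mRNA with a synthetic guide. Both can be bought, and two or three booked sessions may be enough.

Start with 400 ng/µl capped, polyadenylated BE4max mRNA and 200 ng/µl end-modified sgRNA in Opti-MEM. With a 1 mm electrode, try five to seven 30 V pulses, 3 ms on and 97 ms off, on 30 to 50 zygotes at a time. Wash them well in Opti-MEM first, because carryover changes the resistance.

Use the first month for reagents and a pilot, sequencing about 20 blastocysts individually. If editing is low, briefly thin the zona with acid Tyrode's to help the large mRNA through. Aim to transfer by week eight, with 15 to 20 two-cell embryos in each of four to six recipients. That gives genotyped pups around week 13, with room for an overlapping repeat. Check bystander edits by amplicon sequencing, and expect some mosaicism.

Protein is better if you already have an active, concentrated prep, since it acts immediately, but purifying a cytosine editor could eat your schedule. VLP soaking needs no equipment, but there is less experience with it and potency varies, so I'd choose it only with a validated batch.

Book the electroporator and recipients now, keep frozen zygotes for short-notice slots, and reserve a transgenic core injection in case the pilot fails.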